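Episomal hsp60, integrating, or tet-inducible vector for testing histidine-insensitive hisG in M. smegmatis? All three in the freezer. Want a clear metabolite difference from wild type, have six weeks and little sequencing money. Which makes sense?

I'd use the integrating vector, provided it carries a good constitutive promoter. Feedback-insensitive HisG should act dominantly, so one copy is likely to be enough, and its stability saves you resequencing.

- Tet-inducible is the best backup if you get few or sickly transformants, since unregulated HisG drains ATP and PRPP. Try 0, 10, 50 and 100 ng/mL anhydrotetracycline, protected from light.
- Episomal hsp60 gives strong expression but is prone to deletions with burdensome inserts. Keep it for when a single copy proves too weak.

Build mutant and wild-type hisG versions and include empty vector, so you can separate feedback resistance from extra gene dosage. Clone the tet versions alongside, but sequence them only if needed. Two Sanger reads should cover each promoter and insert, and PCR will confirm integration.

Even integrating vectors are multicopy in E. coli, where a constitutive mutant hisG might be toxic, so save most of that ligation. If only the wild type clones, desalt it, electroporate directly into M. smegmatis and sequence amplicons from the colonies. Expect few, and switch to tet if you get none.

Allow two weeks for cloning, one for transformation and one for measurements, leaving two spare. Grow three independent transformants per construct in defined medium without histidine, and measure histidine in both cell extracts and supernatant, normalised to biomass, since the excess may be exported or degraded. Sample in mid and late log phase.

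For a cheap early check, spot filtered spent medium onto minimal agar seeded with an E. coli histidine auxotroph. Growth around the spot indicates excretion, although a negative doesn't exclude accumulation inside the cells.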